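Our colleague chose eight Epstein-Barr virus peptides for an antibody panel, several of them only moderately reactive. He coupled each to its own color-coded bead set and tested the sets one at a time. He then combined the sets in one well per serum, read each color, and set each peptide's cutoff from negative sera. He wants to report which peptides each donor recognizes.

The usual approach carries individual coverage over to the combined test, which can fail when peptides share one surface. Signals then tend to drop despite excess antigen, probably through lost two-armed binding, and moderate responses may vanish. Labs see differing losses, so such coatings need their own cutoffs and a same-serum comparison with separate wells.

Here, however, every bead carries just one peptide. Combining the beads leaves identical neighbors together, so that penalty should not arise. He can subtract background, apply each peptide's cutoff, and report the results as planned.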